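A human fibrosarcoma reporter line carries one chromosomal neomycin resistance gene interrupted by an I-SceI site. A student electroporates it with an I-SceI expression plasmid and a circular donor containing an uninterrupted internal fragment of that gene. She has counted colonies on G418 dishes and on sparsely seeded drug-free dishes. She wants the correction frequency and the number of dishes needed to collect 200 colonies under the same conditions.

Begin with what produces a colony. Of N cells plated, a fraction p can grow, and a fraction f of those acquire resistance. The expected count is therefore C = N × p × f. Drug-free dishes estimate p as colonies divided by cells seeded, giving f = C / (N × p).

Next ask whether the design calls for any allowance. When a donor is cut within its homology and the chromosome is intact, targeting depends on the donor's ends. Making those ends before electroporation can lower resistant colony yield roughly threefold, and edits beside them are often lost. Here, however, the I-SceI site is in the chromosome. Repair starts at that break and copies from an uncut donor, so neither a threefold allowance nor a 1 kb spacing rule applies.

The student can use her measured f directly. A dish receiving n cells yields n × p × f colonies on average, so she needs 200 / (n × p × f) dishes, rounded up. She should add a few for counting variation and confirm correction by sequencing representative clones.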